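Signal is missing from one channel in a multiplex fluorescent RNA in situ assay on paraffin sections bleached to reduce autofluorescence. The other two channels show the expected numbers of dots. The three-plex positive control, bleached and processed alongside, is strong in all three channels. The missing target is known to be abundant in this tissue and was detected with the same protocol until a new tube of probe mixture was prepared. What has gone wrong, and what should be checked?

The new probe mixture is the likely fault, most probably because one probe was omitted or overdiluted. The strong positive control shows that detection works in all channels and, together with the two normal targets, that RNA survived the bleaching. However, it uses its own probes, so it doesn't test your mixture.

Check the preparation record against the stock labels. In manual RNAscope, C1 is ready to use, while C2 and C3 are 50x stocks, giving a 50:1:1 mix, such as 150 µL plus 3 µL of each. If C1 is missing, diluent may have been used in its place. If C2 or C3 is missing, suspect a missed small volume.

Next, confirm the gene, species and channel suffix. The right gene in the wrong channel leaves a blank, although an abundant target should then inflate another channel's count. A deteriorated or faulty stock is less likely, but check its lot, expiry and storage.

Remake a small batch, warming the stocks at 40°C for 10 minutes, then cooling, mixing and spinning them down before pipetting. Run adjacent sections with the fresh mixture, the suspect mixture and the missing probe alone, using probe diluent for C2 or C3.

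If the fresh mixture works, discard the suspect tube. If the probe also fails alone on a previously positive block, request a replacement.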